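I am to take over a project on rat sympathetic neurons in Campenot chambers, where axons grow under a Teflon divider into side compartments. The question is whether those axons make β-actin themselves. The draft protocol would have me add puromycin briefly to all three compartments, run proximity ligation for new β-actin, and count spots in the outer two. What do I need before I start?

I need to control where labelling happens. In microfluidic rat cortical cultures, a 15-minute somatic puromycin pulse produces axonal Rtn-1C puncta 750 µm away. That is unproven for my preparation, but I cannot rely on distance. I'll start with 1.8 µM puromycin in the axonal compartments only, fixing after 15 minutes. Axons pretreated with 40 nM emetine for 90 minutes will supply background. A sister dish gets a centre-only pulse, and I'll image every compartment in both. I'll claim local synthesis only if axon-only signal beats background with virtually unlabelled cell bodies.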